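How can DNA be present in a sample and nearly absent from the data? Geneticists face this when long sequencing reads reveal a duplicated segment that short reads fail to support. It is tempting to suppose that the join between copies is unrecognisable. Usually it is distinctive, but few clean short reads cross it, probably because the region sequences poorly.

Tests that identify gene variants by melting PCR products have a comparable weakness. An unnoticed difference beneath a primer can make a carrier of two versions appear to have one, probably by slowing the copying of the other. Both methods can turn a weak signal into a false account of the genome.

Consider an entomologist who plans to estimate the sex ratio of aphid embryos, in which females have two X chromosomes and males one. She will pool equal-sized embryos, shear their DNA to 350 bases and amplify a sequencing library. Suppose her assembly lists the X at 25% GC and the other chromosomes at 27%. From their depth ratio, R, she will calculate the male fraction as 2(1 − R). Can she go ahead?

Her answer rests entirely on a shortage of reads, and uneven recovery can produce one unaided. Her AT-richer X might fade as the junction and the mismatched variant do, although for its own reasons. If so, she would count daughters as sons.

The grounds for suspicion come from the very AT-rich worm Strongyloides ratti. Its females can give a ratio near 0.68 in amplified libraries, equivalent to 64% nonexistent males, probably because of a similar two-point GC gap. Experience differs among laboratories, and aphids may escape the effect. To find out, she should first sequence replicate libraries of female tissue, free of embryos, matching DNA input, polymerase, cycles, instrument and mapping filters. If their ratio, b, is 1, her formula stands. Otherwise she should use 2(1 − R/b).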